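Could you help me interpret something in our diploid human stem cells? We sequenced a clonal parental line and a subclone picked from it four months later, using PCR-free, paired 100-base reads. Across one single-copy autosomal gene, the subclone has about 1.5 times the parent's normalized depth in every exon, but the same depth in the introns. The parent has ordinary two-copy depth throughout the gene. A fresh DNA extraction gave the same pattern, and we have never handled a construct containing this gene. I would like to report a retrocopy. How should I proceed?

Your reading is the right one. Excess depth limited to exons is ambiguous when the extra copy could be old, as on a long-established B chromosome. There, a complete duplicate may have introns so diverged that short reads no longer align. Your copy appeared within four months, in a line whose parent lacks it. A complete duplicate that young would have practically identical introns and would raise their depth along with the exons. The flat introns therefore mean that the added copy lacks them, and you don't need long reads to search for hidden ones.

I would finish the analysis in the usual way.

1. Keep each sample's depth divided by its genome-wide mean, and tabulate the subclone-to-parent ratio R for each exon and intron. Check that every exon is well covered in the parent, since a low denominator inflates the ratio.

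2. Estimate extra copies as 2R − 2, using the exons. Your ratio of 1.5 gives one extra copy per cell, as expected for a single insertion on one chromosome.

3. Collect reads from the gene, including clipped reads and unmapped mates, and align them to the spliced transcript. Record the exon-exon junctions present in the subclone and absent from the parent. These document the structure and help identify which isoform was copied.

4. Assemble the reads extending beyond the ends of the copy and use their mates to locate the insertion. Look for a poly(A) tract and a target-site duplication. Repetitive flanks may prevent you from placing it with short reads.

5. Check that one intronless insertion accounts for all the alignments. If you locate it, confirm a flanking junction by PCR, with the parent as the negative control.

Then report a newly acquired retrocopy, present at about one copy per cell. Whether it is expressed is a separate question.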